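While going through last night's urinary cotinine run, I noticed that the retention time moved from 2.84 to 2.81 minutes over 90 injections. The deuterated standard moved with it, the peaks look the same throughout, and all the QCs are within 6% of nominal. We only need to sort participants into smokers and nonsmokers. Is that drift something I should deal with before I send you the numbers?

No, go ahead and send them. A shift of 0.03 minutes is about 1% over 90 injections, which is ordinary and usually reflects a small change in column temperature or mobile phase composition. The deuterated standard moved with the cotinine, the peak shapes held and your QCs are well within the usual 15% limit, so the drift won't affect who is classed as a smoker.

Include the concentrations and the cutoff you used, and flag anyone close to it, since secondhand exposure and occasional smoking can overlap. There's no need to rerun anything or adjust the method.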